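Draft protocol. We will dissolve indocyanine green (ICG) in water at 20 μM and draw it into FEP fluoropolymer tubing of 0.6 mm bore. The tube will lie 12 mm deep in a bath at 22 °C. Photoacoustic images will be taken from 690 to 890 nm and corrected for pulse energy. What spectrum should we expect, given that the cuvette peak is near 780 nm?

Comments. The comparison assumes that a dilute solution is unchanged by close contact with a large surface. Yet many weak attractions can together hold an appreciable share of a solute on a solid. In chromatography, for example, part of an acidic peptide sample can linger in the system and emerge with the next injection.

Here the solid is the tube, and anything that it retains stays in the laser beam. You could record wall-bound dye and blame its spectrum on the scanner.

In narrow PTFE tubing, aqueous ICG adsorbs and apparently aggregates, giving a ring-shaped image, a peak near 800 nm and more nearly equal bands. FEP is a related plastic, so suspect a departure from the cuvette curve, but don't assume the same shift. Add these steps.

1. Prepare copper and nickel sulfate at the dye's peak absorbance, and record all three cuvette spectra.
2. Scan them with the dye and a water blank in identical tubes.
3. Inspect the cross-sections. A dye ring beside filled sulfate discs indicates adsorption.
4. Calibrate on copper. If nickel then matches its cuvette spectrum and ICG doesn't, investigate the dye and tubing.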